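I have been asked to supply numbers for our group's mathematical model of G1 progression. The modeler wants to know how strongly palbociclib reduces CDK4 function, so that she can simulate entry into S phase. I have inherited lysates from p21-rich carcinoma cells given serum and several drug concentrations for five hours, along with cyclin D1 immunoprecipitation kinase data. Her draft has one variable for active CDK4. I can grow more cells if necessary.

My first question is what those kinase data represent. The beads were washed, so they tell me what recovered CDK4 can do once the reversible drug is gone. If I fitted her variable to them, the model might predict no inhibition at a dose that works.

Could I treat cyclin D1 and p21 precipitates as equivalent, given that most complexes contain both? That holds only before treatment. Palbociclib apparently leaves the active kinase p21-free. I should expect T172 phosphorylation and activity to hold up in cyclin precipitates and drop in p21 precipitates, so neither represents the whole cell.

I will work in this order.

1. I will check with a DNA-labeling time course that five hours lies within G1.
2. At each dose, I will measure phospho-T826 over total pRb in whole lysate and divide by the vehicle value. This curve will constrain cellular inhibition in the model.
3. I will divide each lysate three ways, precipitate cyclin D1, cyclin D3 and p21, and measure activity, CDK4, cyclin and p21 in all three.
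4. I will run two-dimensional gels and calculate the most acidic, T172-phosphorylated spot as a fraction of all CDK4. I will also calculate activity per recovered CDK4, keeping the recovery figures because normalization would hide movement between pools.
5. I will add cultures exposed to roscovitine throughout stimulation, where cyclin-bound T172 phosphorylation should decline if my assay is sensitive enough.
6. I will remove p21 from treated lysate by immunodepletion, then see whether cyclin D1 still brings down active kinase.

I will give her the precipitate values as separate observations. The p21 decrease is only supportive, since inhibiting CDK2 or CDK7 also causes it. I will also warn her that the pattern comes from qualitative work in one line, that weakened p21 binding is unproven, and that longer exposures need fresh measurements.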